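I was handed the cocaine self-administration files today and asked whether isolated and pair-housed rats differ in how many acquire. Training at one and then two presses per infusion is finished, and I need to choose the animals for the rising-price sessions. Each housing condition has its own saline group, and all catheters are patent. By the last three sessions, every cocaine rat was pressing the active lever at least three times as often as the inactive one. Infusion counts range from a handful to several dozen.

When infusions are cheap, a rat can earn plenty without favoring either lever. If I had rats like that, I would advance them and count those that discriminated at higher prices, since dropping them could inflate the housing difference. But all of mine already discriminate, so the ordinary classification will do.

That leaves intake. I will compare each rat's three-session means with the upper 95% confidence limit of its saline group for those sessions, mean + t × SD/√n. Rats above it while discriminating go forward, and the rest are non-acquirers.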